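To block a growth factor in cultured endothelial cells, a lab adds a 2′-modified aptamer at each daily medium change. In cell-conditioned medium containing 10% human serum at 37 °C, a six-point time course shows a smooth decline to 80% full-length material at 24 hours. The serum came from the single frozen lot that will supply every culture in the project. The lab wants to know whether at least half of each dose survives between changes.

Nucleases cleave a roughly constant fraction per hour, giving f = exp(−kt), with k depending on both aptamer and serum. When a molecule must work in many people's blood, k can vary over tenfold, which calls for several sera and a clinically validated comparator. Here the tested lot is the only serum the aptamer will meet, so the measured rate applies directly.

Rearranging gives k = −ln(0.80)/24, or about 0.0093 per hour. The half-life is 0.693/k, roughly 75 hours by extrapolation. Report it as longer than 24 hours and keep the daily dosing.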